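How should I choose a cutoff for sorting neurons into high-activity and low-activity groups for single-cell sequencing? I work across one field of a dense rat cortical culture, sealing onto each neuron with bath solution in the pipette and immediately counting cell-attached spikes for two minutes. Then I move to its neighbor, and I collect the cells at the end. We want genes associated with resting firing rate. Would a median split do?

Fix the timing before choosing a cutoff. Each approach and seal can mechanically trigger a calcium wave that leaves some neighbors more excitable for minutes, even with bath solution in the pipette. Your high-activity group may partly consist of cells you just stimulated.

Start counting ten minutes after the latest seal, or five at the very least, and restart the clock after every nearby attempt. Split those rates instead. The effect on the sealed cell's own firing is less certain, so plot some longer recordings minute by minute to check that rates level off.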